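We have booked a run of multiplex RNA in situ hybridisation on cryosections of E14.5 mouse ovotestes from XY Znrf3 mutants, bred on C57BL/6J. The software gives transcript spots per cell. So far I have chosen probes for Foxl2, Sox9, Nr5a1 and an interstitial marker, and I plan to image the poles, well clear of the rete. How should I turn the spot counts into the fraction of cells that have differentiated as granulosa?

Order a Pax8 probe too. Your panel cannot tell granulosa cells from supporting-like cells (SLCs), which become abundant in this mutant and express Foxl2. Although they normally sit near the rete, mutant Pax8 expression spreads into the poles you intend to image.

1. Hybridise Pax8 together with your other probes. Include wild-type XX and XY gonads of the same age and strain, since C57BL/6J testes normally look more feminised than CD1 testes.
2. Verify the probe on mesonephric tubules, then derive the spots-per-cell threshold from a negative-control probe. Take most care here. SLCs with abundant Foxl2 carry the fewest Pax8 transcripts, and a high threshold relabels them as granulosa.
3. Image the centre and mesonephric border as well as both poles, keeping separate totals.
4. Sort Foxl2-positive cells into possible SLCs (Pax8 present), mixed cells (Sox9 present without Pax8) and candidate granulosa cells (neither present).
5. Compute 100 × candidates / gonadal somatic cells, then substitute every Foxl2-positive, Sox9-negative cell as the numerator. The difference indicates ambiguity without bracketing the answer, because Pax8 is not exclusive to SLCs, and precursors or weak SLCs can remain among the candidates.
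6. Probe neighbouring sections for Sox9/Fst or Col18a1/Sulf1 as a further check on mixed identity. Control testes should have hardly any mixed cells by E14.5.
7. Confirm proportions by single-cell RNA sequencing of individual gonads. Cluster mutants with the controls and count SLCs, precursors and granulosa cells separately.
8. Assess differentiation in those data. Rank genes by area under the ROC curve for wild-type granulosa against other XX cells. Add them sequentially to a generalised linear model, retaining those that improve cross-validation until it plateaus, at around 25–50 genes. Build a Sertoli model likewise from XY cells. Plot both scores with cluster labels, as SLCs can earn high granulosa scores.

Until step 7 is done, label your fraction provisional. The probe scheme has not been validated, and no known marker divides these types cleanly.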